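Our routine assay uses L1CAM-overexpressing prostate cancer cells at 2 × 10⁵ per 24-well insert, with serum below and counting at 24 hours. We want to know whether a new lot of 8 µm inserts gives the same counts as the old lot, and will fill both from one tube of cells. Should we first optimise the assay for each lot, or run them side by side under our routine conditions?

I'd hesitate if your groups differed in some additional trait that affects the count, since its influence would be blamed on the thing being tested. Heavy seeding with L1CAM brings that to mind. Compared with controls in a long, crowded assay, overexpressers can appear less motile when they are really more so, probably because they cling together on top. That comparison calls for about 2 × 10⁴ cells, early fixation and a parallel dense set.

However, the bias needs one group to be supplied with stickier cells, and yours come from the same tube. Any consistent difference will trace to the inserts, which is what you want to detect.

Take the second option. Keep 2 × 10⁵ cells and 24 hours, alternate old and new inserts across the plate, and count them identically. Accept the new lot if it agrees within your normal tolerance.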